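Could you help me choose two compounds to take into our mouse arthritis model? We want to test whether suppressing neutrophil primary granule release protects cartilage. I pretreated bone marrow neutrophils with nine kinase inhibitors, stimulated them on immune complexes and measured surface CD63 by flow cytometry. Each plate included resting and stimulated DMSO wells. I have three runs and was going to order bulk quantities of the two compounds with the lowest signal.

Hold the order until you have measured released myeloperoxidase (MPO), because your strongest blocker could be sitting in the middle of that list. CD63 also reaches the surface on other vesicles, so about half the signal can survive a complete block of MPO release. The gap depends on the pathway inhibited, which can change your top two.

Pilot the stimulus, since MPO may only double. Then rerun every compound and DMSO with both resting and stimulated wells. Kinase disruption can lower resting CD63, and your shared baseline would credit that drop as inhibition.

Chill and spin the plate, assay the supernatants by MPO ELISA, and stain the pellets for viability, Ly6G and CD63. Drop toxic compounds, as dead cells leak MPO. For each readout and run, calculate:

Percent inhibition = 100 × [1 − (drug stimulated − drug resting) / (DMSO stimulated − DMSO resting)].

Choose on mean MPO inhibition from at least three independent runs, settling ties by tolerability and exposure in mice. Evidence for the mismatch is limited, so plot both readouts to see whether it affects your compounds.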